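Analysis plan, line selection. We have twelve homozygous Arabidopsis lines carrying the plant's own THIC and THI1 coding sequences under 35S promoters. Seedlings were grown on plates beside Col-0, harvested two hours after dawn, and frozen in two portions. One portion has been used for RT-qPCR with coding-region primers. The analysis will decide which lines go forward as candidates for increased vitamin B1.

No line will be dropped for wild-type transcript totals, which can accompany a more than tenfold rise in free thiamin. Native copies are apparently turned down, including THI1, although it lacks THIC's riboswitch. Because this explanation is inferred, we will check it with native-only untranslated-region primers.

Selection will rest on two measurements. First, we will amplify a transcribed region unique to each transgene, requiring no signal in Col-0 and calibrating to a weak confirmed overexpressor. Second, we will quantify thiamin, its monophosphate and its pyrophosphate individually by LC–MS/MS, reporting free thiamin separately from their molar sum.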